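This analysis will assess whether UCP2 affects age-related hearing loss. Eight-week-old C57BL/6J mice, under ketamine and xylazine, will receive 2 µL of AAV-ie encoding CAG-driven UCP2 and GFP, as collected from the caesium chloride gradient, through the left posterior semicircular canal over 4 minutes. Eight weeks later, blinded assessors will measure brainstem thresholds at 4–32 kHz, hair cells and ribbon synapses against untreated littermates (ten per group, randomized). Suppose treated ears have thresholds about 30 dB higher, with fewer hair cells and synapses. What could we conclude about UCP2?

Let's work out what is in the syringe. AAV bands in caesium chloride at about 1.4 g/mL, so a fraction used as collected contains roughly 3 M salt. That is around 6 osmoles per litre, against 0.3 for perilymph.

Now we compare volumes. A mouse inner ear holds only about 1–2 µL of perilymph, and we deliver 2 µL in four minutes, largely replacing it faster than the salt can clear. Even diluted tenfold, we would have about 300 mM caesium and roughly three times normal osmolarity. Cells lose water within seconds to minutes, and millimolar caesium blocks potassium channels on which the cochlea depends. UCP2 expression takes days, so the injury comes first, and lost hair cells don't regrow.

Could surgery, capsid or GFP contribute? They could, and untreated littermates control for none of them, but canal delivery of buffered vector usually causes little threshold shift. The salt is easily enough to explain 30 dB or worse. Ageing in C57BL/6J mice at sixteen weeks mainly affects high frequencies and occurs in both groups.

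We could therefore conclude only that the injection damaged the ears, most likely through caesium chloride, and nothing about whether UCP2 harms or protects. We should dialyse or buffer-exchange the vector into physiological saline, confirm about 300 mOsm/kg and re-titre it. Then we compare it with an identically prepared, dose-matched GFP-only vector and vehicle, measuring thresholds before injection and within the first week to separate delivery injury from later change.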